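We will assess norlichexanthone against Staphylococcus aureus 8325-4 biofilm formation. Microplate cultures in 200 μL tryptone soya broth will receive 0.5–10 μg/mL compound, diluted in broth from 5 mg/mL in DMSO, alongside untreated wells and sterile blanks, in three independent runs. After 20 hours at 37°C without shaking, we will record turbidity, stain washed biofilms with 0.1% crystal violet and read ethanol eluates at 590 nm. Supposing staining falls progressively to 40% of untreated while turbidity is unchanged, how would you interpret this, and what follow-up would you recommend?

Suppose we called this biofilm inhibition and later proved wrong, despite clean blanks and good untreated biofilms. What could those wells have missed?

The first candidate is DMSO, which rises with the compound and is absent from untreated wells. Going from 5 mg/mL to 10 µg/mL is a 500-fold dilution, so we have 0.2% DMSO at the top dose and 0.01% at the bottom. DMSO can shift staphylococcal biofilm formation, but large effects generally need concentrations around a percent or more. For it to explain our result, 0.2% would have to remove 60% of the staining without changing turbidity. A small contribution is possible, but one that large is unlikely.

The second is growth. A reading at 20 hours could miss an early delay after which the cultures caught up. Still, unchanged turbidity argues strongly against there simply being 60% fewer bacteria, so this mainly limits how firmly we can say that growth is entirely unaffected.

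The third is washing, since 8325-4 can form fairly modest biofilms that are easily disturbed. Uneven washing would give us scatter, though, and would hardly produce a progressive dose response over three runs. If treated biofilms come away more readily under the same wash, that weaker attachment is itself part of the effect.

We would therefore read this as a dose-dependent reduction in attached biofilm biomass by norlichexanthone, reaching about 60% at 10 µg/mL, without a detectable change in final growth yield. It does not establish killing or removal of established biofilm. In the follow-up, we would hold DMSO at 0.2% in all wells, including a vehicle control, and add growth curves and viable counts of attached and suspended cells. Microscopy would show whether coverage or thickness falls, and adding compound after attachment or to mature biofilms would identify the sensitive stage. We would then test aggregation, agr activity and strong biofilm-forming clinical isolates, because the rsbU defect in 8325-4 makes its biofilm regulation atypical.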